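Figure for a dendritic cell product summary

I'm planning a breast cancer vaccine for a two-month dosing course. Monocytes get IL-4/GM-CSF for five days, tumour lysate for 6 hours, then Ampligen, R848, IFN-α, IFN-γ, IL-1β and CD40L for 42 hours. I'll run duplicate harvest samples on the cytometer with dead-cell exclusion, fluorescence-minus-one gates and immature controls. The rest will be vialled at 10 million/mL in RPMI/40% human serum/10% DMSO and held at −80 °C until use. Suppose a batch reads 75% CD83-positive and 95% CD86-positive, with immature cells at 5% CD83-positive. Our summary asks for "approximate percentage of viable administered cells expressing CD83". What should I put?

Put "approximately 75% of viable cells CD83-positive, measured at harvest before cryopreservation."

Your dead-cell exclusion gives the denominator that the summary asks for, the fluorescence-minus-one control sets the gate, and the 5% in immature cells confirms that the signal reflects maturation. The 95% CD86 result fits the same picture.

Since patients receive thawed cells, the question is whether storage would move that percentage. It would have to strip CD83 from surviving cells or kill positive cells much more readily than negative ones. Neither is likely here. After 42 hours in that cocktail the mature phenotype is well established, protein turnover effectively stops at −80 °C, and mature dendritic cells frozen in serum and 10% DMSO generally retain their surface markers over a couple of months. You may lose some cells on thawing, but that mainly changes the number of viable cells per dose, leaving the CD83-positive proportion among the survivors much the same. About 75% is therefore a sound estimate for the administered product.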